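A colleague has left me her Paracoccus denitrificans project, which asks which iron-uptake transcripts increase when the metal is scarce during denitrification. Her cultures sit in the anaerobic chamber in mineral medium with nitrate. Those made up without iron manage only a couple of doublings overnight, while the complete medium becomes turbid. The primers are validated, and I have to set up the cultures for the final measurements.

I should test complete medium plus calprotectin before committing to her design. This protein sequesters Fe(II), and it lets denitrifying P. aeruginosa grow while strongly expressing starvation genes. Simply withholding iron leaves that organism stalled and barely responding, so neither her weak growth nor a low iron reading would prove induction.

I will compare 0, 10, and 20 µM, with 1 mM calcium, against her unsupplemented medium, seeking the lowest dose where uptake transcripts and viable counts both increase. Even the Pseudomonas evidence is mixed, so Paracoccus needs its own check.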